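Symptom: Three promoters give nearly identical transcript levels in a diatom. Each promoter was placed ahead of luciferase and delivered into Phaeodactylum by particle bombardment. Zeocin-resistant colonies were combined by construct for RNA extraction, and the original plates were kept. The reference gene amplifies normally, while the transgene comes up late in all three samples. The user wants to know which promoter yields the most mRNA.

Measure reporter activity in individual colonies before preparing more RNA. Resistance does not guarantee expression after random integration. If most colonies are silent, their RNA can dilute the transcript toward assay background, making different promoters look alike however many colonies you combine.

Start with about 160 randomly chosen colonies per promoter. Subtract the untransformed parent's luminescence, divide by chlorophyll fluorescence, and count the fraction above background. If most express for every promoter, ordinary pooling may be adequate. If about a third or fewer do, expand the top five per promoter separately, retest them, and extract DNase-treated RNA from each. Calculate ΔCq as transgene Cq minus reference Cq, subtract the control promoter's mean ΔCq to get ΔΔCq, and report 2^(−ΔΔCq).

Label the result as a comparison of top expressers, and list the fraction expressing and unselected pool activity beside it.

This advice comes from limited Chlamydomonas evidence, with mixed results between labs, so test it in your diatom. Transgene amplification should appear well before parental and no-reverse-transcriptase signals, and mRNA should follow activity in the same cultures.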